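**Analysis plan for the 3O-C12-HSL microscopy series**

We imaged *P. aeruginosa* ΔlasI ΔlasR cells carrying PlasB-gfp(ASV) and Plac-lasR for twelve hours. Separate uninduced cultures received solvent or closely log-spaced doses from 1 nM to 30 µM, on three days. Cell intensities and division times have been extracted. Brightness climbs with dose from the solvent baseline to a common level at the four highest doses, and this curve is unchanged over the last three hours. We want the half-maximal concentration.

A host lacking lasR becomes a problem when Plac-lasR supplies too little receptor, leaving cells dark at any dose. That happens in some setups and not others, so each pairing should be checked against its solvent control. Here the deletion strain itself responds to signal, which demonstrates complementation. Its curve is also stable in time and flat at the top, so neither slow GFP turnover nor incomplete saturation undermines the endpoint. We will keep this host and fit the usual dose-response model.

For each day and dose, we will average background-subtracted cell intensity over the final hour. We will then fit F(c) = F0 + (Fmax − F0)·c^n/(EC50^n + c^n), where c is concentration, F0 is the baseline, Fmax is the plateau and n is the Hill coefficient.

Each day will be fitted separately and its residuals inspected, because cells from one culture are not independent replicates. We will report the geometric mean EC50 with a confidence interval calculated on the log scale, together with fraction ON and growth rate at each dose. The estimate will describe this strain under these conditions.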